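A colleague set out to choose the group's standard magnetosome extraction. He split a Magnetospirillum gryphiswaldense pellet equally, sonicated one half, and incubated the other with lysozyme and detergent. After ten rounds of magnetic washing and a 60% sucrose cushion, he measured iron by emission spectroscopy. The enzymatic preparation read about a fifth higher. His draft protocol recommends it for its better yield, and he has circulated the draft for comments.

The recommendation is premature, because less complete lysis could explain the whole difference. Whole cells can survive this purification, retaining their crystals and the other iron that lysed cells lose in the washes.

He first needs u, the unlysed fraction, for each half. He should count equivalent samples before and after treatment with a permeant DNA stain, repeating the extraction if none were kept. The ratio of measured iron to free magnetosome iron is then 1 + k × u / [f × (1 − u)]. Magnetite's share of cellular iron, f, can be taken as 0.25–0.45, and the relative recovery of whole cells, k, as 0–1. At 90% lysis and equal recovery, the ratio is about 1.25–1.45, which more than covers his lead. A difference within the calculated range should not be called better yield.

The estimate does not prove carryover. He can test it by thoroughly disrupting and rewashing one aliquot while only rewashing another, watching for extra iron loss as cells vanish. He should also survey both products widely by low-magnification electron microscopy, disrupt and purify again wherever cells remain, and only then rank the methods by iron.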